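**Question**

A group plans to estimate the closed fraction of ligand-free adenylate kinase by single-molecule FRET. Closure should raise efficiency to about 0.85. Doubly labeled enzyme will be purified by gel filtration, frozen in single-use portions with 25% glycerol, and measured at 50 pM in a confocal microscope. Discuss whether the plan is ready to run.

**Model answer**

Two molecules crossing the focus together is a common concern, but at 50 pM this is rare.

The weak point is a conventional temperature treatment assumed to change nothing. Molecular structures differ in what they tolerate, so such steps can redistribute a mixture's forms. Heating culture serum, for example, reduces the carrier-bound form of the signalling protein Wnt3a while large assemblies persist, probably by damaging the carrier.

Here the treatment is freezing, and the distribution is the result itself. Any high-FRET species it created would exaggerate spontaneous closure.

This is only a suspicion for the kinase, but it has a precedent. Dye-labeled EF-Tu, even flash-frozen in 25% glycerol, can unpredictably gain a population at 0.9–1 that is mistakable for its compact state. The cause is unknown.

The group should first measure freshly labeled, never-frozen enzyme in replicate, without ligand. Each thawed portion should then be compared with that reference, and replaced with newly labeled enzyme if its fraction above 0.9 rises beyond fresh variation. Frozen portions should remain backups until they have matched repeatedly.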